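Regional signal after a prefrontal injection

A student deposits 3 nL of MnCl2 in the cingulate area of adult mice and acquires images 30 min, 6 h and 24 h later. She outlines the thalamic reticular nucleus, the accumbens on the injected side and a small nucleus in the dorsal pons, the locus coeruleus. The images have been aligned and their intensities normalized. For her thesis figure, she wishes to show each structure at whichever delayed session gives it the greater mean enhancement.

Choosing sessions by distance would mislead her. Manganese moves about 5 mm/h, so all three structures are within reach well before 6 h. Later changes reflect supply minus clearance as the deposit empties. She should expect the reticular nucleus and remote locus coeruleus to be brighter at 6 h, whereas the nearby accumbens may keep gaining, possibly through relayed input. Because these patterns have limited support, she should calculate 100 × (S(t)/S(30 min) − 1) from each region's mean intensity S at both delays, and confirm that the source faded before choosing.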